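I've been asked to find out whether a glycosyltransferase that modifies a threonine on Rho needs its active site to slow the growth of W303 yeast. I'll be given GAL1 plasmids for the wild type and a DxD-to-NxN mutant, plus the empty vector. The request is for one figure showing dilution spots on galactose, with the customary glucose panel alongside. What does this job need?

I should treat both panels as results. Some tyrosine-modifying enzymes inhibit yeast even on glucose, where their catalytic mutants grow, while galactose stops both versions. Whether my enzyme and strain do this is unknown, so I'll look.

I'll match A600 before diluting, which lets me take a weak glucose row seriously. I'll also check vector growth and compare protein abundance after a short induction. If galactose inhibits both equally, I won't call that independence from catalysis. I'll read glucose first, then try weaker induction if I still need to separate them.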